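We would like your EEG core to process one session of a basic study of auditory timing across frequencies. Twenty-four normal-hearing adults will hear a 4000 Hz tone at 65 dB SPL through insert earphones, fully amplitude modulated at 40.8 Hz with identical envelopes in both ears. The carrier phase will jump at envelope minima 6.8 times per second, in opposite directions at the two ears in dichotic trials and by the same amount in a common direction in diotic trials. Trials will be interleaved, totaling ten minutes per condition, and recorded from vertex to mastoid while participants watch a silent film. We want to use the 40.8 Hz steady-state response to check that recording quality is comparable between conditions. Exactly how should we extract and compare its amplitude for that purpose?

We would normally read the amplitude from the spectrum of the averaged recording, but 6 × 6.8 = 40.8, so any response to the phase jumps could put its sixth harmonic exactly on our quality check. No filter or longer window would separate them. Should we expect such a response to differ between conditions?

With a low-frequency carrier we should, because the dichotic jumps would shift the sound's apparent position. However, human sensitivity to interaural carrier phase disappears at around 1500 Hz. At 4000 Hz, the usable timing cue is the envelope, which is identical in both ears. We therefore expect no binaural following response to contaminate the measurement.

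Could each ear respond to the jumps separately? They occur where the fully modulated envelope is zero, which minimizes spectral splatter, and they are equal in size across conditions, so any small monaural contribution should match. Drowsiness and electrode drift could change the amplitude, but interleaving spreads both across conditions.

We can therefore use the standard extraction. We will cut the vertex-to-mastoid recording into envelope-locked five-second epochs, each holding 5 × 40.8 = 204 modulation cycles and 5 × 6.8 = 34 jumps. That gives up to 600/5 = 120 epochs per condition. After identical filtering and artifact rejection, we will average equal numbers in the time domain and Fourier transform without a taper. Amplitude is twice the magnitude of the 40.8 Hz bin divided by the number of samples, and noise is the root mean square of ten identically scaled bins on each side.

We will report the within-participant differences in amplitude, noise and signal-to-noise ratio, with 95% confidence intervals across the 24 listeners. Narrow intervals around zero will support comparable recording quality, and we can be quite confident of finding close agreement.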